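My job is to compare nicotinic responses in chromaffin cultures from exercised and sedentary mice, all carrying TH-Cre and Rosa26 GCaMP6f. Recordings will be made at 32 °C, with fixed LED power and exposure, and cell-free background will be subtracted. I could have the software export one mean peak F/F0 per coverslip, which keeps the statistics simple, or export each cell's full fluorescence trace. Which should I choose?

Lamp drift between sessions would be the usual concern, but fixed LED settings and a ratio within each recording should take care of that.

What bothers me is normalising to a starting value that I have only partly accounted for. When a specimen adds its own colour or light, a blank without the specimen cannot remove it. I remember that bacteria can bleach wood hydrolysate as they multiply, hiding their growth unless each culture's own liquid is measured. My unmeasured contribution is autofluorescence. It probably makes up much of F0 in a cell with little sensor, pulling its ratio towards one. If sedentary mice happened to yield more such cells, I would credit exercise with boosting calcium entry.

So I want the individual traces. TH-Cre expression is uneven even from Rosa26, and F/F0 cannot be trusted to cancel it: very dim cells can read about twofold where bright neighbours read fifteenfold. I will plot each peak against resting brightness and compare time to peak and half-width. Dim cells with normal kinetics will suggest weak expression, ahead of any physiological explanation. I will report counts and amplitudes separately by brightness, compare like groups across mice, and propose Sox10-Cre for the next cohort.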